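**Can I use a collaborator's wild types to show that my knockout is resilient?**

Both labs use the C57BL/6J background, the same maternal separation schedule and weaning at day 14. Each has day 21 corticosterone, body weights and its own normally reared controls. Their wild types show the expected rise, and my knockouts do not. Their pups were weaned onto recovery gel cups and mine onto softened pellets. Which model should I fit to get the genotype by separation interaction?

**Best answer:** No model can extract it from these data, because genotype changes together with diet and lab. Wild types on softened complete chow are also expected to show little or no resting rise. Low-protein, vitamin-free gel fed alone lowers weight and raises corticosterone, plausibly through malnutrition. Your apparent resilience could come entirely from the pellets, and scaling down their effect will not give you a chow baseline.

Get their gel's composition sheet, since some gels are complete. Plot corticosterone against weight within each diet and sex. A rise limited to light pups points toward nutrition, though it does not prove it.

The diet evidence is thin, so next pilot several wild-type litters, separated and normally reared, on your pellets. If they barely differ, consider stress reactivity or behavior. Then run both genotypes under both rearing conditions in one lab on one weaning diet, accounting for litter. If you choose gel, set humane endpoints for poor growth and frame any resilience as applying to combined separation and nutritional stress.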